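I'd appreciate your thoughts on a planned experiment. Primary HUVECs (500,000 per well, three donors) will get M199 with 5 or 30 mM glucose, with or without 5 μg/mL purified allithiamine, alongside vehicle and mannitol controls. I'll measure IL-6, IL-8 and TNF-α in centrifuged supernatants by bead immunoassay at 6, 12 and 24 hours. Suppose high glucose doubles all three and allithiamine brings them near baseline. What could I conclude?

Supernatant concentrations reflect both secretion per cell and the number of functioning cells, so equal seeding would not cancel out a toxic effect of allithiamine. To mimic this result, however, toxicity would have to disable roughly half the cells, starting early enough to affect the first samples. The dose is about 14 μM, which is modest for a lipophilic thiamine derivative and unlikely to do that. Such damage should also be visible in the monolayer and lower cytokines in the 5 mM glucose plus allithiamine wells. Intact monolayers and near-normal output there would leave little room for this explanation, and an endpoint viability reading would document it.

The other differences between wells are osmolarity and solvent, which the mannitol and vehicle controls address. Carried-over glucose or micromolar compound is unlikely to distort a bead immunoassay twofold.

Provided those controls stay near baseline and the readings are within the assay's range, the result would support the conclusion that allithiamine largely prevents the high-glucose-induced release of IL-6, IL-8 and TNF-α from HUVECs over 24 hours. That is an anti-inflammatory effect in this culture model, although it would not identify the mechanism or establish benefit in vivo.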